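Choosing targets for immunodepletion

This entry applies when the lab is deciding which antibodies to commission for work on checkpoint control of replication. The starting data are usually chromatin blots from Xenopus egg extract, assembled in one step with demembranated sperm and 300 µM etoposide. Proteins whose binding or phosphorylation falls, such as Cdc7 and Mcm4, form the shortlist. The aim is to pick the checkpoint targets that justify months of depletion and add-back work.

A shortlist taken straight from these blots would count an assembly defect as checkpoint regulation. Etoposide present from the start traps topoisomerase II on sperm chromatin as it decondenses. The nuclei stay small and carry less Cdc7, whether or not the checkpoint is working. Requalify the candidates before ordering anything.

1. Incubate sperm in extract at 23 °C, and withhold etoposide or vehicle until about 30 minutes. This is the essential change, because it lets nuclei assemble. Confirm their formation by microscopy and adjust the time for each extract, since replication follows shortly.
2. Run 0, 15 and 30 minute additions side by side, with and without 5 mM caffeine. The timing evidence is qualitative and experience elsewhere is mixed, so the effect must be checked in our extracts.
3. Recover chromatin 40, 60 and 90 minutes after adding sperm, so that you compare nuclei of equal age.
4. Record nuclear size and probe for topoisomerase II, Cdc7, Mcm4 and protein phosphatase 1 (PP1). Delayed dosing should give full-sized nuclei with less trapped topoisomerase and more Cdc7.
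5. Confirm checkpoint activation independently, for example by Chk1 phosphorylation. Otherwise, an unchanged candidate could simply mean that the treatment failed.
6. Split the Mcm4 band into equal upper and lower halves. Percentage hyperphosphorylation is 100 × upper signal / total signal, which makes lanes comparable.
7. Score caffeine rescue for each candidate separately. Recovery of Mcm4 without Cdc7 indicates a checkpoint-dependent fall in phosphorylation alongside checkpoint-independent kinase loss. The fall probably needs both effects, because surplus Cdc7 usually outruns checkpoint-recruited PP1.
8. For a follow-up assay that spares assembly, combine 100 µM aphidicolin with PHA-767491 titrated to inhibit Cdc7 only partly, at roughly 0.75 µM. Expect almost complete, caffeine-reversible loss of the shift.
9. Before prioritising PP1, test whether 1.2 µM inhibitor-2 restores the shift under etoposide. Do not expect it to restore replication.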